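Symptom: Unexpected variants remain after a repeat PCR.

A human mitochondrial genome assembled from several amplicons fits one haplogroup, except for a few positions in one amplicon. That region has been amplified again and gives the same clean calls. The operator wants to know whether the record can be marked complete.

Possible cause: Samples were exchanged, and the amplicon you repeated is the only correct one. Its reproducibility says nothing about where the others came from.

Action: Starting from the original extract, never stored products, amplify the entire discordant region and at least one majority amplicon covering lineage-diagnostic sites. Classify them separately. If the majority changes, resequence the whole genome. If only the discordant amplicon changes, replace it in full. Approve the variants when both reproduce and fit one lineage. If two lineages persist, investigate contamination or nuclear copies.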